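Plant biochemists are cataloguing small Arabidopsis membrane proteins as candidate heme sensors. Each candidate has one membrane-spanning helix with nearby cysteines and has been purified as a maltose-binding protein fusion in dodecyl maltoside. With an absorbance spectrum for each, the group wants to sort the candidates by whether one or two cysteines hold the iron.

The Soret band reports ligands attached during measurement. Two thiolates give peaks near 370 and 450 nm, whereas one gives a single peak around 370–385 nm. Detergent can detach one without releasing heme, so a disrupted pair can mimic a true single ligand.

Distinguishing them therefore requires varying the detergent. Extract matched membranes with 1% fresh Triton X-100, purify in 0.1%, and compare with maltoside before sorting. Where they differ, test mutants in whichever retains both peaks. The effect is sparsely documented, so check each candidate without presuming Triton is better.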